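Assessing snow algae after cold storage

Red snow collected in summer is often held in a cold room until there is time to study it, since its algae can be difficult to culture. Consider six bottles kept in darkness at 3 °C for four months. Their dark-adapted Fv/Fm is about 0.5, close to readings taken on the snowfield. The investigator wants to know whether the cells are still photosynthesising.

Most people would first compare the stored and field ratios and declare the algae active. Yet Fv/Fm describes only the potential efficiency of whatever photosystem II still fluoresces, and can persist without measurable electron transport.

Run a rapid light curve, using 20-second steps up to an irradiance that saturates fresh material. At each irradiance E, record the effective yield Y and calculate relative electron transport as 0.5 × Y × E. Call the algae active only if transport is measurable. Without a curve, report only that variable fluorescence persists.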